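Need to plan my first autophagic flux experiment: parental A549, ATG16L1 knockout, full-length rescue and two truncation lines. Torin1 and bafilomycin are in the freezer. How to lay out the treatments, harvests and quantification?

Give each of the five lines four treatments: DMSO, 250 nM Torin1, 100 nM bafilomycin, and both drugs together. That's 20 wells, or four six-well plates. Seed about 250,000 cells per well the day before, aiming for 70% confluence, and treat for two hours in fresh complete medium with matched DMSO. Do three independent repeats on different days.

Harvest everything together on ice, washing with cold PBS and scraping into 100 µl RIPA with protease and phosphatase inhibitors. Run 15 to 20 µg promptly on a 15% or gradient gel, keep the dye front on, and transfer to 0.2 µm PVDF. Blot for LC3B, p62 and actin, plus phospho-S6K to confirm Torin1 worked. Check ATG16L1 expression with an antibody or tag that detects both truncations. You'll need multiple gels, so keep each line's four lanes together and put one shared reference lysate on each.

Normalise unsaturated LC3-II to actin or total protein, rather than LC3-I. Basal flux is bafilomycin minus DMSO, and induced flux is both drugs minus Torin1 alone. Compare the truncations with the full-length rescue. The knockout should show essentially no LC3-II.

Check where your truncations end. Removing the whole WD40 domain can lower basal flux and delay induction by hours, while leaving a broken propeller can abolish lipidation. This varies between systems, so for WD40 truncations, also pilot 1, 6 and 24 hours of Torin1, with bafilomycin for at most the last two, to tell slow from inactive.

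Don't worry if p62 barely moves, as it's slow to fall and strongly transcribed in KEAP1-mutant A549s. If the truncations differ only subtly, follow up with a HaloTag-LC3 processing assay.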